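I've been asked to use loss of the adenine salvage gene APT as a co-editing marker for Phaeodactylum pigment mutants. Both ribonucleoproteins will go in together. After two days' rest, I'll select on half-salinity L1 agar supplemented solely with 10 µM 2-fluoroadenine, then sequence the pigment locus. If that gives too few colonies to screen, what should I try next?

Every candidate must first get through a medium that I've accepted on biochemical grounds alone. Such arguments can identify who should survive while missing what helps newly edited cells grow out, so a shortage may arise after the editing.

Here I'd assumed that cells without APT have no use for adenine. Yet omitting it costs knockouts, and with them any pigment edits they carry. I could waste weeks redesigning guides.

My first change will be 5 µg/ml adenine in the 2-fluoroadenine plates, and I may as well make it now. It substantially raises APT knockout recovery and leaves selection effective, even though it's toxic to wild-type cells. Why is unknown. I'll plate the whole transformation, check that a guide-free control stays clear, and still sequence each pigment locus, since resistance reports only on APT.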